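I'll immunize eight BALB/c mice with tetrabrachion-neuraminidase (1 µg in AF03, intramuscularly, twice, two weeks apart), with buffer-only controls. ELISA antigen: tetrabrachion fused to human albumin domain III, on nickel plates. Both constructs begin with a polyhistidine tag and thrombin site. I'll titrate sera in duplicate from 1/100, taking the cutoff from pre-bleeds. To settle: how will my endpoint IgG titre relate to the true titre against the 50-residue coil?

I first ask what the immunogen and coating antigen share besides the coil: the polyhistidine tag, the thrombin site and any identical linker. Antibodies to that leader would count as anti-tetrabrachion, and neither pre-bleeds nor buffer controls would reveal them. To add even one twofold dilution, though, they would have to match the entire anti-coil signal. That seems unlikely. The leader is short, flexible and usually weakly immunogenic, whereas the coil is a stable, foreign tetramer given twice with adjuvant. The nickel also occupies many of the histidines, partly hiding them, although the thrombin site stays exposed.

Could the surface or fusion partner hide the coil instead? Tag capture should preserve its fold, and albumin domain III should obstruct mainly one end, so I expect little loss. The mice never received that domain, and the pre-bleeds cover background binding to it, the nickel and the blocker. AF03 should not unfold such a stable coil.

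I therefore expect my endpoint to track the true anti-coil IgG titre, probably within roughly one twofold dilution, with any leader contribution nudging it upward. If a mouse responds only near 1/100, I would check it against an unrelated protein carrying the same leader.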